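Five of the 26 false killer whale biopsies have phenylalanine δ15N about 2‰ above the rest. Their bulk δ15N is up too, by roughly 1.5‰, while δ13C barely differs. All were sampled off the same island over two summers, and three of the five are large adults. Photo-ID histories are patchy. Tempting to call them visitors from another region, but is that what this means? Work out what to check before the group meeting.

I can't call them visitors yet. Higher Phe and bulk could reflect a higher nitrogen baseline, which residents could get from mobile prey or a different foraging area. Phe may also rise with trophic level in cetacean skin. Similar δ13C doesn't settle it.

- I'll first check whether the five share a batch or sampling date. One batch calls for rerunning them with a few others, although the bulk agreement argues against an artefact. One encounter or summer suggests a social group or temporal shift.
- I'll regress Phe plus lysine against bulk δ13C and δ15N. Strong relationships suggest baseline, weak ones diet. Unchanged Glu minus Phe can't exclude diet.
- I'll compare proline-based trophic positions within these biopsies, using 1 + (Pro − Phe − 3.1)/4.5. Its reliability varies, so I'll first check it against false killer whales of known diet. Clustering amino acid profiles may catch subtler differences.
- I'll compare them with the other large adults for a size effect.

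Skin reflects only recent months, so origin needs genetics or catalogue matches. For the meeting, I'll say "different baseline or diet, residency unresolved".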